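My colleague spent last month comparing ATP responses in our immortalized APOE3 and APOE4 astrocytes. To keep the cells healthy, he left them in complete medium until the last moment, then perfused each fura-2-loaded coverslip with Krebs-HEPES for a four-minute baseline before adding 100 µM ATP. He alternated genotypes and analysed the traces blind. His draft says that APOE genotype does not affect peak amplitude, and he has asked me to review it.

A brief baseline in saline is standard practice, but it also withdraws serum, and four minutes is long enough to matter. APOE3 peaks rise to APOE4 levels within 2-5 minutes of withdrawal. His careful handling could thus have erased a difference of around 2.5-fold, and blinding would not reveal it.

I would ask him to add 10% fetal bovine serum to his Krebs-HEPES and use it for washing, 20-30 minutes of de-esterification, perfusion at 37°C, and ATP delivery. Five minutes in plain saline should become a separate group, alongside a group returned to serum for five minutes afterwards. He should compare background-corrected F340/F380 rises across three or more passages and test for a genotype-by-medium interaction.

The effect has only been characterized in one pair of lines, so he needs to see for himself whether APOE3 rises reversibly while APOE4 stays put. A second serum lot and a saturation check would strengthen either outcome. For now, his draft can claim only that peaks are similar after serum removal.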